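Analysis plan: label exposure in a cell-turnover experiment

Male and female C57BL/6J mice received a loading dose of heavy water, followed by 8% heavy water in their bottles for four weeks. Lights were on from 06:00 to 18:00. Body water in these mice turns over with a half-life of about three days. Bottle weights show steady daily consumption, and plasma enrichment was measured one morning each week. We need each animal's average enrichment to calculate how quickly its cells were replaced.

Use the morning plasma values directly as each mouse's body-water enrichment, and use the bottle weights to confirm consumption. No evening sampling or time-of-day correction is needed.

Morning samples and daily totals mislead when a substance in the water is cleared within a few hours. Mice drink mainly in the dark, so such a substance peaks overnight and largely disappears before the next evening. Meloxicam, with a mouse half-life near 2.3 hours, behaves this way. Here the half-life is about 72 hours. The label therefore reflects several days of drinking, and only about a tenth of the pool turns over in twelve hours, since 1 − 0.5^(12 ÷ 72) is roughly 0.11. Night-time drinking cannot produce a deep daily trough.

For each mouse, we will plot enrichment against week, confirm the plateau, and calculate the time-weighted mean as the area under that curve divided by the time it spans. That mean will supply the body-water enrichment for the turnover calculation. We will summarize enrichment by sex and consumption by cage.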